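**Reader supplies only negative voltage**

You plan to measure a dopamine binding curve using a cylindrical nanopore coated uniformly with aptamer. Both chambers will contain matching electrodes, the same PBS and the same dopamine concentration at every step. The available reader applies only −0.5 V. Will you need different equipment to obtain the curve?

No. Polarity matters in rectifying quartz nanopipettes about 10 nm wide, where dopamine and serotonin aptamers respond on the low-current, positive branch and a negative-only reading can miss the signal.

Your pore, coating and solutions are the same from either end. Reversing the voltage simply reverses the current without changing its size, so neither branch holds extra information, however binding affects conduction.

Measure repeated blanks to obtain I₀ and its drift, add each standard to both chambers, and plot (I − I₀)/I₀ against concentration. Use the existing reader at −0.5 V.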